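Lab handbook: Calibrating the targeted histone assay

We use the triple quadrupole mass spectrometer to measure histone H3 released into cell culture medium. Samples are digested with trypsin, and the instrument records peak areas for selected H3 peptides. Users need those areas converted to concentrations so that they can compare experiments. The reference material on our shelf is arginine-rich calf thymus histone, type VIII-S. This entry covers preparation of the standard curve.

Most people would weigh the powder, dilute it and enter the weighed concentrations as H3. The curve may be perfectly straight, but the assigned values will be wrong. The product's name refers only to amino acid content, and its main constituents are likely to be H4 and H2 variants. If H3 makes up a mass fraction f, every sample will read too high by 1/f. A hypothetical fraction of 0.2 would inflate all results fivefold.

1. Calibrate with recombinant or individually purified H3 of known concentration. This removes the largest error, because the assigned mass then belongs to the protein being measured.
2. Log type VIII-S as mixed core histones, in mg/L, with its lot number. It can serve as a mixed control, but a tube marked "H3" or "H3-enriched" invites misuse.
3. Profile each lot by tryptic LC-MS/MS covering all histone families, since monitoring only H3 peptides hides everything else. Group variants by family and count shared peptides once to avoid counting the same material repeatedly.
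4. Do not repeat a digest merely because H3 is low. It is expected to be a minor constituent.
5. Compare the lot with purified standards by quantitative immunoblot or 15% SDS-PAGE. An intact-protein check is needed because trypsin produces short H3 fragments that can escape detection.
6. Assign molar values to the mixed control only after measuring its composition, because each histone supplies just part of the mass. Use µM = mass fraction × total mg/L ÷ kDa, taking H3 as 15.3, H4 as 11.3, and H2A or H2B as about 14.
7. File the measurements by lot and use them in preference to the ranking above. That ranking derives from one laboratory, and its consistency across lots and suppliers is unknown.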